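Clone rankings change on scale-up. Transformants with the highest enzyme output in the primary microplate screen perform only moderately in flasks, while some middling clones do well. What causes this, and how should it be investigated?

The likeliest explanation is that plates and flasks reward different things, compounded by selecting winners from noisy single measurements.

- Culture conditions can change the ranking. Wells often run short of oxygen, which alters growth, pH and induction. Try 24-deep-well plates with 2 to 3 mL, fast shaking and buffered production medium.
- Some top scores are luck. Inoculum differences and edge evaporation inflate individual wells, so use matched precultures, randomised triplicates and a reference strain on each plate.
- Harvest time may favour early producers, while flasks reveal sustained production or proteolysis. Compare time courses.
- Transformants may be mixed or unstable. Purify single colonies and check copy number if output falls with passage.

To distinguish these, take about five top, five middling and five poor clones, and run both formats in triplicate from the same precultures. Measure activity, biomass and pH at three times, diluting samples into the assay's linear range, since saturation scrambles the top ranks.

If the plate ranking does not repeat, suspect noise or instability. If each format repeats but they disagree, conditions or timing are responsible, and activity per unit biomass will show whether growth explains it.

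Should the mismatch persist, use plates only to discard poor clones and advance the best 10 to 20%. Make the final choice in whichever system most resembles production.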